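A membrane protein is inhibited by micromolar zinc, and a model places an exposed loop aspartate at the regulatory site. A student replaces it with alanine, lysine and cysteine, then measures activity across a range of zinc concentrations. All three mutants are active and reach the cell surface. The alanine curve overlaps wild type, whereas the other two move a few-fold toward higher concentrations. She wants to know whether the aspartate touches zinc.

**1. How can this pattern arise?**

A model can put the wrong loop residue beside zinc. Trimming that residue to alanine then does nothing, yet lysine can influence inhibition from afar and cysteine can introduce a contact that wild type never had. Both can therefore shift the IC50 at a position that is not a ligand.

**2. Do two responsive mutants outweigh one unresponsive mutant?**

No. Alanine asks most directly whether the original side chain is needed, while the others add new properties. She should report that the side chain is unnecessary for inhibition and that its contact is doubtful. It is not excluded, because some sites still bind zinc with one ligand missing.

**3. What should she do before assigning the contact?**

She should re-examine the loop in several conformations, make alanine mutants of other candidates, and titrate them beside wild type and a control lacking an essential ligand. Evidence across laboratories is mixed, so she should also check her interpretation by seeking a zinc-bound structure and measuring each candidate's distance to the metal.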